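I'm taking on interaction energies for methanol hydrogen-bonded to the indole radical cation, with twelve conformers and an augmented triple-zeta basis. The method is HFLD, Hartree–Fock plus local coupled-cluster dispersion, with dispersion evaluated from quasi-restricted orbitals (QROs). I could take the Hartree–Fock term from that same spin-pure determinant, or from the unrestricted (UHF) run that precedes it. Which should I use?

The first option appeals because everything matches. But when terms are computed separately and added, a constraint that one needs has no automatic claim on the other. Imposing it anyway can discard something useful, and nothing in the output will complain.

Here the constraint would fall on the Hartree–Fock interaction energy. With water as the partner, aromatic radical cations come out worse from QRO energies, by more than half a kcal/mol on average, possibly because spin polarization is lost. For methanol I can only suspect the same, and I can't give a sign. An error that size could shuffle my conformers.

UHF is the sensible default, since only dispersion needs a restricted determinant. It wins for the water complexes and roughly ties for other kinds of radical, and its troubles in MP2 don't predict its behaviour in HFLD. I'll add QRO dispersion to the counterpoise-corrected UHF interaction energy, and run one conformer with DLPNO-CCSD(T), which should show whether the advantage extends to methanol. I'll inspect ⟨S²⟩ for the cation and every complex. If I actually find strong contamination, roughly 0.2 or more, I'll also assemble QRO and restricted open-shell totals and judge them against that check.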